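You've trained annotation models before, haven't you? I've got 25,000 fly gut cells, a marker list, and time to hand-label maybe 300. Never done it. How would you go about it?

I haven't trained any myself, but 300 labels should cover the main gut types.

1. Remove doublets and poor cells, normalize, and cluster on about 30 principal components.
2. Label 120 cells across all clusters, using several markers each. Include rare types, and merge stem cells with enteroblasts initially, since both express esg.
3. Label another 60 across clusters, reserved for testing.
4. Fit logistic regression on the components with balanced class weights.
5. Spend the remaining 120 in rounds of 20, taking the most uncertain cells plus a few random ones and refitting each time. Rank by prediction entropy, ideally from a random forest. Reject suspected doublets individually, since retreating to moderately uncertain cells (around the 75th percentile) can do worse than random.
6. Check errors by type, and leave cells below about 0.7 probability unassigned.

If you only need broad types in this dataset, simply naming clusters from your markers is faster and often sufficient. For regional subtypes, try transferring labels from the Fly Cell Atlas gut data.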